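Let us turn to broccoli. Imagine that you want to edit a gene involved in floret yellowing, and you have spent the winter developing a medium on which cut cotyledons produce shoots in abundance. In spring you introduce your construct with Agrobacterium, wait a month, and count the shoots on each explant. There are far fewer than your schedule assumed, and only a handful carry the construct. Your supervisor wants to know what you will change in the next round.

Start with the seedlings. Infection itself holds back regeneration, so repeating your winter optimisation will miss the problem. In Chinese cabbage, germinating seed on 50 µM tenoxicam, an immune suppressant, can add around a third to shoot yield, while later application seems ineffective. Evidence is slim, and the drug does not help every Brassica. For broccoli, therefore, try it separately during germination, co-cultivation and shoot induction, each against solvent alone, and compare shoots per explant. Then fix your cytokinin and titrate NAA upward on infected cotyledons, which may need more auxin.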